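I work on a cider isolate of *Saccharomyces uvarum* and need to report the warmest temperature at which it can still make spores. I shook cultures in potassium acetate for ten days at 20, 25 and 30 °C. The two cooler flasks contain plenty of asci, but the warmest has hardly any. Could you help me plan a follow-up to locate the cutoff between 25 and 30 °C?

That cutoff could be too low, because the limit depends on the culture method. Near it, a strain that barely sporulates in liquid may convert most cells to asci on agar.

Retry 30 °C on plates first. Grow three colonies overnight in YPD at 25 °C, resuspend in water, and spread on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Plate the cooler controls too. After ten days, score at least 200 cells twice. Few strains have been compared directly, so run flasks alongside and report each method's limit.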